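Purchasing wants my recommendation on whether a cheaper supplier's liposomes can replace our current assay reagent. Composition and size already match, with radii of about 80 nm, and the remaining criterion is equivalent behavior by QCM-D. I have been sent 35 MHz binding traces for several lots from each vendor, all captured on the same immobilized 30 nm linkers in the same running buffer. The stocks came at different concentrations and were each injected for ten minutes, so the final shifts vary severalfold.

I must first put every lot on the same footing by fitting ΔD = a|Δf|^0.85, then judge equivalence on a. Liposomes held on linkers shift the frequency in proportion to their number, while dissipation grows more slowly. Their dissipation-to-frequency ratio thus climbs about 40% for a tenfold drop in binding and reaches no plateau to extrapolate to. Using endpoints or intercepts, I could reject a good product for being dilute, or accept one whose real difference is masked by heavier binding.

For each trace, I will subtract the readings taken just before capture, drop the portion lost in noise, and group the remainder into frequency bins. Provided the log-log slopes all sit near 0.85, the geometric mean of ΔD/|Δf|^0.85 gives a. It should not move when I narrow the analysis to the shifts that all lots share. If the vendors' slopes differ, I will compare their ΔD at matching |Δf| values.

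Our current supplier's lot-to-lot spread will set the acceptance band, and I will recommend switching only if the new lots fall within it.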